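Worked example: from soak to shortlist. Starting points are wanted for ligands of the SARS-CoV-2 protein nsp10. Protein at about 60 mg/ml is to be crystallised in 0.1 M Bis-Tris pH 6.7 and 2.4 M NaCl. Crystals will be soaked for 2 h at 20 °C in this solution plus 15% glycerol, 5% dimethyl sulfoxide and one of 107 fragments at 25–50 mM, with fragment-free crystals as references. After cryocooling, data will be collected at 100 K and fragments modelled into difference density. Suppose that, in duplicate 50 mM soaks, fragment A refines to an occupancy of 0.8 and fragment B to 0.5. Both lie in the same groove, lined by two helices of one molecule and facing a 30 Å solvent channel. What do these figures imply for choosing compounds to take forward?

First ask whether the site would exist in solution. A fragment wedged between lattice neighbours may depend on contacts that free nsp10 cannot supply. Here, however, one molecule forms the groove and it faces a 30 Å channel, whereas direct contacts reach only about 4 Å. Lattice-assisted binding is therefore not a real concern.

Next consider the occupancies. Reproducible density absent from the reference crystals supports binding by both fragments. For simple equilibrium binding at 50 mM, occupancies of 0.8 and 0.5 would correspond to Kd values of roughly 12 and 50 mM. Those are only loose guides, because occupancy trades off against B-factors in refinement and also depends on solubility, soaking rate and cooling. The figures hint that A binds better, but cannot establish a ranking. Weak binding is normal at this stage, when the pose and the room to grow matter more.

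Take both A and B forward as starting points for this groove. Prioritise analogues by their contacts and accessible growth directions, and rank them by solution affinity as the series develops.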